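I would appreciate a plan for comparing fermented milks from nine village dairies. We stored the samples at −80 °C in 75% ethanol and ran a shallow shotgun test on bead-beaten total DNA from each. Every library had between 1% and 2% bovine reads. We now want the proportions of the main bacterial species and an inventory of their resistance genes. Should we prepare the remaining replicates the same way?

Keep your present extraction. Host depletion earns its place when animal DNA crowds out rare bacteria, as it often does in raw milk, and ethanol storage would not exclude it there. Your libraries are at most 2% bovine, so even perfect removal would give you only about 2% more usable reads. It could also distort species proportions and remove some resistance-gene DNA.

1. Thaw the replicates and mix until the curd is evenly dispersed. Take the same amount that you used for the shallow run.
2. Pellet at 16,000 × g and pipette away the ethanol thoroughly so that it does not interfere with extraction.
3. Extract total DNA with the same bead-beating settings for every tube. Lactic acid bacteria have tough walls, and uneven lysis would look like a difference between products.
4. Spread the dairies across extraction batches. Include a blank in each batch to reveal reagent DNA, and a mock community to reveal lysis bias.
5. Quantify by fluorometry and prepare all libraries with one kit and a consistent input.
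6. Set depth from your shallow data. Divide the reads you want for the least abundant species of interest by its reads per million, which gives the required depth in millions.
7. Trim the reads and filter out the small bovine fraction by mapping to the cattle genome.
8. Classify with Kraken2, estimate species abundances with Bracken, and check surprising organisms using BLAST and the blanks.
9. Search a curated resistance database with fixed identity and coverage thresholds, then normalize counts for gene length and bacterial read total. Attribute a gene to a species only where assembled sequence supports the link.

Compare dairies using independent production batches as replicates, and remember that finding a gene does not establish that the organism is resistant.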